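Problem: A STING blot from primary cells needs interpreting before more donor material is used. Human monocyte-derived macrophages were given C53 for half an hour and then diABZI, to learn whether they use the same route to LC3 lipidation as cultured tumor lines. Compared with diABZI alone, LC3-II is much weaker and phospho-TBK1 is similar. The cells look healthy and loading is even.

Likely cause: This pattern can arise either when C53 closes the pore or when it keeps STING from reaching the membranes where lipidation happens. Given before or with agonist, the compound can confine STING to pre-Golgi puncta that remain able to activate TBK1. The blot thus shows only that lipidation and TBK1 signaling are separable.

Remedy: Drop the pretreatment. Follow diABZI-treated macrophages at half-hour intervals from zero to two hours, staining STING, LC3 and Golgin97. Find when the Golgi's share of total STING signal is highest and LC3 puncta have yet to form. In fresh cultures, apply C53 at that moment and leave it until lysis, two hours after stimulation. Do not wait for lipidation to plateau, because C53 will not undo it. Include each compound alone and both together.

Verification: Attribute the loss to the channel, provisionally, only if confocal sections show STING moving through and beyond the Golgi under delayed C53. Trapping is documented in few cell lines, with inconsistent results between groups, so inspect co-treated macrophages for it as well.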